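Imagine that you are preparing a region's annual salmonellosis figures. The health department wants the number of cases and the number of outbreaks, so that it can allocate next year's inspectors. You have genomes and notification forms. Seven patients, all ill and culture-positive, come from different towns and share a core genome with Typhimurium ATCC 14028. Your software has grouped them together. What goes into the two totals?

Count seven provisional cases, and declare no outbreak on this similarity alone. The reason is that descendants of this common control strain circulate beyond laboratories, and identical core genomes turn up in unrelated settings. They may repeatedly escape and die out before changing much, though that is an inference. Delete the patients as artefacts and you risk undercounting illness. Merge them and you may send inspectors after a shared source that never existed.

To firm up your totals, ask who handled each specimen and whether this strain was in use at the time. A laboratory without it is an unlikely source of contamination. Seek independent culture, ideally from a fresh specimen. Look beyond the core genome, where engineered markers reveal laboratory ancestry and newly acquired natural plasmids or prophages favour life outside, although usually you will see neither. Check the origins of matching isolates, and ask patients about meals, animals and direct or household laboratory contact.

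Subtract a patient only when separate evidence indicates contamination. Someone infected in a laboratory still counts. Add an outbreak only when exposures, dates and places support a connection.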